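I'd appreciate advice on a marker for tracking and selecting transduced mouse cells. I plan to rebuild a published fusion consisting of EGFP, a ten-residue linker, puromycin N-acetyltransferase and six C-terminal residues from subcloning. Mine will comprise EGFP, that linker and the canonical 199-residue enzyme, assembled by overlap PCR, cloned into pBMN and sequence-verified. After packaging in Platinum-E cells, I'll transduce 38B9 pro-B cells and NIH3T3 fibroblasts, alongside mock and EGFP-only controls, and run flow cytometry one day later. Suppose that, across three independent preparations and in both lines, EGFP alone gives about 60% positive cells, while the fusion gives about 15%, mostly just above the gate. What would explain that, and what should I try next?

The useful clue is that your positives sit just above the gate. Lower titre could reduce 60% to 15%, but that corresponds to only roughly 1.5 versus 1.1 copies per positive cell, so those cells should remain nearly as bright. Your pattern suggests a dim population with only its upper tail counted. Reading at one day would worsen that, though the EGFP control shows there has been time for expression.

The published design relied on a protein with a different C-terminus from yours. Six cloning residues look disposable, but ubiquitin ligases can recognise a protein's last few residues. The canonical enzyme ends in Arg-Lys-Pro-Gly-Ala, which fits the Arg-x-x-Gly class of C-terminal degrons, and an extension would move that motif away from the end. The native enzyme can work as a selection marker despite rapid turnover, because a little catalyst suffices. Fluorescence requires protein to accumulate, and in your fusion EGFP would be destroyed along with the enzyme. A severalfold loss is plausible and would hide many transduced cells in both lines.

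Most likely, then, removing those residues exposed a degron, and 15% underestimates your transduction. Restore the six residues or add a C-terminal Myc tag, and compare with your present construct at one and three days. I would expect brighter cells and a higher positive fraction. To confirm the cause, measure integrated vector copies and test whether a few hours of proteasome inhibition raises fusion protein levels. If you don't need a fusion, EGFP-T2A-Puro would largely uncouple fluorescence from the enzyme's turnover.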